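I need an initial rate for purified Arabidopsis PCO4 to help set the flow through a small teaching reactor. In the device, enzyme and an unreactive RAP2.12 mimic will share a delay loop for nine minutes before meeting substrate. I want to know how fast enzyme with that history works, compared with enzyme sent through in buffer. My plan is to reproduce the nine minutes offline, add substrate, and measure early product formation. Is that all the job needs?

I should keep the nine-minute incubation and measure the rates as planned. The familiar trouble with PCO4 arises in inhibitor screens. Enzyme preincubated with a substrate mimic can run several times faster than enzyme held alone, and the peptide gets called an activator without anyone learning whether the result depends on the protocol. For a screen, I would compare orders of addition and include fresh enzyme.

Here, prior exposure is the very thing I am measuring. The mimic might make the enzyme more active, or it might prevent a loss of activity in the loop. Either way, the rate after nine minutes is the rate my reactor will start with. Adding mimic together with substrate would describe a different device.

First, I will prepare enzyme at the concentration it will have in the loop, using the reactor's buffer, iron and ascorbate. I will split it and add mimic to one portion and an equal volume of vehicle to the other.

Next, I will hold both for nine minutes at the operating temperature, in lengths of the same tubing. Staggering the starts will give every replicate the same wait.

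Then I will add the substrate mix in the proportion used at the reactor's junction, quench samples at several early times, and quantify product. I will fit the linear part of each time course and repeat with independently prepared mixes.

Finally, I will record both absolute rates and the ratio of the mimic rate to the vehicle rate, together with the exposure time, temperature and concentrations. If the ratio is well above one, I will report it as the effect of nine minutes with that peptide under those conditions.

I will use the absolute rate of the mimic-exposed enzyme to choose the starting flow, and size the loop to keep the delay at nine minutes.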